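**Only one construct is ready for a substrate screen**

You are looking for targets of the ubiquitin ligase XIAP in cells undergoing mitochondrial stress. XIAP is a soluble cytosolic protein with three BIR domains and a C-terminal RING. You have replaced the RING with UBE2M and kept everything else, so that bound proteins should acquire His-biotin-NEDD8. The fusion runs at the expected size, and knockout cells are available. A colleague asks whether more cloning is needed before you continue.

Keep the RING-deleted fusion and take it into the routine activity check. Building several short fragments from the outset matters for multipass membrane ligases, where a fusion retaining the membrane region can be expressed yet nearly inactive. XIAP has no membrane region. Its RING deletion is already a soluble bait carrying the BIR domains that recognize its partners, and trimming it could throw those contacts away.

Proceed in the standard way.

1. Express the fusion with His-biotin-NEDD8 in the knockout cells. Set up unfused XIAP as the baseline and unfused UBE2M as a control for labeling that does not depend on the bait.
2. Apply the same mitochondrial stress to every culture, and harvest before widespread cell death.
3. Blot the lysates for the fusion and for total tagged NEDD8 conjugates. Look for an increase over the baseline.
4. Enrich the tagged proteins under denaturing conditions and blot for an established partner, such as SMAC. Look for slower-migrating forms that depend on the fusion. Any bait needs these two activity checks, because expression alone does not demonstrate transfer.
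5. Once both checks pass, scale up with independent replicates. Purify on nickel resin and then streptavidin, digest the captured proteins, and analyze them by mass spectrometry.
6. Rank proteins by reproducible enrichment over the controls, and confirm that familiar XIAP partners appear. A binding-defective BIR mutant can help identify nonspecific hits. Do not judge quality by the length of the list.
7. Test promising candidates with intact XIAP. Use endogenous co-immunoprecipitation, binding between purified proteins, and denaturing ubiquitination assays after raising or lowering XIAP levels. A labeled protein may be a binding partner without being a substrate.

Unless the activity checks fail, there is no reason to delay this screen to redesign the bait.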